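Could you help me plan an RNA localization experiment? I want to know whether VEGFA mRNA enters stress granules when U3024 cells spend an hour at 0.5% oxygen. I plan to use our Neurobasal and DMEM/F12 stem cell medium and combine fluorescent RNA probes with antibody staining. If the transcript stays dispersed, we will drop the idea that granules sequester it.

A dispersed transcript tells you about recruitment only if there are granules for it to enter. U3024 cells produce them within an hour below 1% oxygen in pyruvate-free DMEM, but your Neurobasal mixture may suppress them, and you could abandon a sound idea for that reason alone.

Before using any probes, stain a hypoxic coverslip and a normoxic one for TIAR and G3BP2. If hypoxia clearly induces double-positive cytoplasmic foci, stay with your medium.

If foci are scarce, move fresh cultures, including controls, into high-glucose DMEM with glutamine, without pyruvate or serum, about an hour ahead. Replace the whole medium, because leaving only pyruvate out of your mixture is an unproven shortcut. Halve the volume, give the chamber a ten-minute nitrogen flush, and expose for one hour altogether. Expect granules in around two cells out of three.

Fix right at the chamber, as 15–30 minutes of reoxygenation is enough to erase granules in U251 cells. Then hybridize your probes, and judge sequestration only in cells that contain granules.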